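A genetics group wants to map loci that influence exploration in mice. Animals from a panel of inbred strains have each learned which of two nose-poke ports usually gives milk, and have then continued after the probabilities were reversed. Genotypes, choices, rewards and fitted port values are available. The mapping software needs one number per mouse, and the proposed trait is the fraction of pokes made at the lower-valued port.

A map of that trait could present loci for habit as loci for exploration. To see why, consider how each poke arises.

The chosen port's value follows reward r through Q ← Q + α(r − Q). Repetition also leaves a trace, regardless of reward. For each port, start at zero and update H ← H + η(c − H), with c equal to 1 if chosen and 0 otherwise. Taking differences as old favourite minus alternative gives

P(old) = logistic(βΔQ + κΔH).

Late in initial training, both differences are positive. A lower-value poke opposes both terms, so it is comparatively good evidence of randomness.

After reversal, ΔQ soon turns negative, but with small η, ΔH stays positive. The probability of a lower-value poke is now P(old) itself, which increases with κ even when β is fixed. Thus habit alone raises the trait. Selecting trials after the values cross selects this very condition, which can last dozens of trials because each return refreshes the trace.

The procedure follows from this.

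1. Define each mouse's old port from its pre-reversal choices, and extract values before each poke.
2. After reversal, calculate the rate of choosing old when ΔQ < 0 and new when ΔQ > 0, keeping both denominators. Habit inflates the first. The second is sparse and can reflect rapid relearning.
3. Calculate the lower-value rate at the pre-reversal plateau. General randomness should show here as well.
4. Fit the equations to complete records, estimating η. Cross-validate hierarchical versions in which strains differ in β, κ or α.
5. Simulate strains differing only in κ, then only in β, on the actual schedule, and repeat the whole analysis. The algebra motivates this procedure but does not validate it.

If the simulations separate, map β as the randomness trait, with lower values meaning more randomness, and map κ separately. Otherwise, label any locus as affecting "lower-value choice rate" and state both possible causes.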